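Dear colleague,

A cell biologist would assume that the clear buffer used during illumination is mere background. Yet red light raises the nitric oxide signal of retinal pigment cells given pyruvate, and leaves it unchanged in cells given no fuel. The mechanism is unproven.

A fermentation scientist might equally blame a lactate-deficient Corynebacterium's feeble growth under low oxygen on its mutation. Adding urea restores growth, possibly by providing nitrogen or carbon dioxide. Each apparent treatment effect is conditional on nourishment.

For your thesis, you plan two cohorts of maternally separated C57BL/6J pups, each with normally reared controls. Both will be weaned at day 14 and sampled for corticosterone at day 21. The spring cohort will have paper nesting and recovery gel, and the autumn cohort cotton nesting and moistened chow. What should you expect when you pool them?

Your supposed repeats are fed differently, and a deficit present in only one can generate an effect there alone. Separation stands where the light and mutation stood, and weaning food replaces the medium. As with urea, better nourishment should remove the apparent harm.

If your gel is low in protein and vitamin-free, expect lighter pups and raised corticosterone in spring, perhaps from malnutrition. Expect near-control values in autumn. Pooling would blur these, and you might blame the season.

Don't treat chow as a weaker version of gel. Pilot both concurrently against controls, with several litters each, then use one diet throughout. Choose complete chow to study separation, or gel, with humane growth endpoints, to study combined separation and nutritional stress.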